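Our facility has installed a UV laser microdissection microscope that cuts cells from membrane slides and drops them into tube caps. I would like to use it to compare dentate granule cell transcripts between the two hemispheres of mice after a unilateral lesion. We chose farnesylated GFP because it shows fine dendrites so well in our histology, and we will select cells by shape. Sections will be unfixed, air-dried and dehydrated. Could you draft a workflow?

Change the label first. Farnesylated GFP becomes undetectable after this processing, as cytosolic GFP does, and the loss occurs before the slide reaches any instrument.

1. Use a fluorophore fused directly to a multipass transmembrane protein, which keeps somata and dendrites visible. ChR2-YFP and eNpHR3.0-YFP are readily available. Both are functional, so inject the hemispheres alike, aiming at about a tenth of the cells.
2. Air-dry 10–12 µm sections for five minutes. Just before cutting, give them 30 seconds each in 75%, 95% and 100% ethanol and one minute in xylene.
3. Confirm on a spare unfixed brain that you can follow dendrites at 40×. The tissue evidence is qualitative and comes from glass slides, so your membrane slides need their own check.
4. Cut out 100–300 somata per sample, working ahead of bleaching. Lyse batches within about an hour, pool each sample on one column, and amplify before qPCR.

Should shape prove unnecessary, pilot any soluble tdTomato or EGFP you already have. Either can mark somata if tissue is embedded fresh and sections remain frozen until fast dehydration.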